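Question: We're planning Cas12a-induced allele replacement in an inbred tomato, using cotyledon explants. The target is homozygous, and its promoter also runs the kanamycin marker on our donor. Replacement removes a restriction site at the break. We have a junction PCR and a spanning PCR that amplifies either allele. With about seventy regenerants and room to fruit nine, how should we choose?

Best answer: Ask whether something you are adding can produce the signal you are seeking. If two sources register at one position, the expected source gets credit for both. Chemists meet this when unwashed glass vials contribute a peak almost exactly where arginine elutes, making their samples read high.

Your second source is the donor. With the target's promoter aboard, it could recombine into a correctly sized junction and insert at random. A mutated allele or a chimeric shoot could then provide half digestion, completing a convincing imitation of a heterozygote. That happens in barley, and I would suspect it in tomato, where it could cost you a season.

Borrow the tentative barley ranking. Fruit the plants whose spanning amplicon completely resists digestion and which have any junction, however oversized. Losing both sites probably reflects the strong, early nuclease action that gives heritable replacement, and a long junction may just have one end-joined side. Half-cut plants come next. Resistance can also be mere mutation, so settle it with twelve selfed seedlings per plant. True replacement should give some that keep the junction and carry only the donor-derived allele, whereas a junction segregating independently of the target lies elsewhere.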